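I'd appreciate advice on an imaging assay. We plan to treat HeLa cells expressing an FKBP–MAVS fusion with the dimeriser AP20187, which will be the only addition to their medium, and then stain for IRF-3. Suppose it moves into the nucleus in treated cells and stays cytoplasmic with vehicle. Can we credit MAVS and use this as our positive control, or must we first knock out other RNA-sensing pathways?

You can credit MAVS. Attribution becomes harder when long dsRNA such as poly I:C is injected into HeLa cells, because one stimulus then engages several pathways. The rapid death that follows needs both PKR and TRIF, and sorting out their contributions takes single and double knockouts.

Your only stimulus is a drug that clusters the MAVS fusion directly. You are delivering no dsRNA to activate PKR or a sensor upstream of TRIF, so those knockouts aren't needed to interpret the staining.

Plate fusion-expressing and parental cells side by side, and give each either AP20187 or matched vehicle. The parental wells provide the routine check that the drug acts through the construct. Fix at several times over the first few hours, stain for IRF-3 with a nuclear counterstain, and apply one threshold for the nuclear-to-cytoplasmic signal ratio to all wells.

Choose the earliest time that separates treated cells cleanly from the controls, describe the response as MAVS-driven IRF-3 translocation, and adopt it as your positive control.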